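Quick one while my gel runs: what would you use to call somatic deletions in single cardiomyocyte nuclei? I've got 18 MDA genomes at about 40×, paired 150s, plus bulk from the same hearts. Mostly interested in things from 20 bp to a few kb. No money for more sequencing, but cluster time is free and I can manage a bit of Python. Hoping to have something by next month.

I'd use PhaseDel, which was built for deep single-cell MDA genomes with matched bulk. It takes GATK and DELLY candidates, covering your size range, and checks linkage to nearby heterozygous SNPs to reject amplification artifacts.

The catch is that many adult human cardiomyocyte nuclei are tetraploid or higher. A deletion arising after genome doubling sits on only some copies of its haplotype, so the linkage test can reject it as an artifact. If you sorted 2N nuclei, go straight ahead. Otherwise, treat the calls as mostly deletions that predate doubling, and compare nuclei of matching ploidy where you can.

Start this week with one nucleus and its bulk, calling the SNPs from that bulk against the same reference. Check recovery of germline heterozygous deletions by size, then run the other 17 in parallel and inspect the calls in IGV. Kilobase calls should lose depth and heterozygosity. Only a minority of the genome will be phaseable, so report rates corrected for callable sequence and sensitivity. A month is realistic.

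If installation eats more than a few days, run HaplotypeCaller and DELLY yourself and filter with pysam. Require at least two distinct junction read pairs linked to one SNP allele, none on the other, and no support in bulk. Allow one reference-looking read on the deletion haplotype, since misaligned deletion reads often resemble reference. That admits more artifacts, so fit each cell's candidate rate against read support as a constant plus decaying errors, and raise the support threshold until estimated false calls fall below 10%.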